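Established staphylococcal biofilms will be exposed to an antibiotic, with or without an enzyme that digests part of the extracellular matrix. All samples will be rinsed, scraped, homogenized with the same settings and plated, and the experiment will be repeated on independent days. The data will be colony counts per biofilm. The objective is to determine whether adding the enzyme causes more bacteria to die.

The natural first analysis is a t-test of log counts between the two treatments. It will not suffice, because CFU equals viable cells divided by the mean number of viable cells per colony-forming particle. Staphylococcal clusters can survive homogenization, and an enzyme that makes them fivefold smaller would conceal an extra 80% kill.

We will therefore run vehicle (V) and enzyme-only (E) arms alongside antibiotic (A) and combination (C), counting treatment fluids and rinses too. On the log10 scale, a positive E − V will suggest dispersal, although zero will not exclude it. We will estimate (C − A) − (E − V) with its confidence interval. A negative value supports enhanced killing only if dispersal is similar with and without antibiotic.

We will also inspect the plated homogenates microscopically. If clumping differs, half of each washed sample will be mildly sonicated until counts plateau and particle sizes match. This step needs local validation, including showing that an already dispersed culture is unharmed.

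We will conclude that there was no detectable extra killing only if counts remain equal at matched dispersion.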